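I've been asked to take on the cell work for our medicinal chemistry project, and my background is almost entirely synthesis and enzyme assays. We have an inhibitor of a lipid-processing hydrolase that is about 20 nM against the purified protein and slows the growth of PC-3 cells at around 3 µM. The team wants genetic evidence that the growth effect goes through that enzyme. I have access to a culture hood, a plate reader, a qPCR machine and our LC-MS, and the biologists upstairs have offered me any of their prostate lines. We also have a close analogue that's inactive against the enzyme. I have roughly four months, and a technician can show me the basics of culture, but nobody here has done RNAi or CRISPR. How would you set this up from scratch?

I'd start with siRNA in PC-3, provided it expresses the enzyme, then confirm with CRISPR knockout. The key test is whether the compound still slows growth without the enzyme, since the 150-fold potency gap could reflect either poor exposure or another target.

Spend the first month learning culture on authenticated, mycoplasma-free cells and confirming expression. Check untreated PC-3 in several public RNA-seq datasets, even if knockdowns are published, then run qPCR across the prostate lines. Rough warning signs are under 1 transcript per million, or a raw Ct five or more cycles later than the housekeeping gene TBP. If your PC-3 lacks the enzyme, the growth effect is probably off-target, so switch to an expressing line. Run dose responses for both compounds at fixed serum, measuring substrate and product lipids by LC-MS. If lipids shift fully at 100 nM but growth needs 3 µM, or the analogue inhibits growth equally, suspect off-target activity.

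In month two, reverse transfect three separate siRNAs at 10 nM with RNAiMAX, starting with 2,000 cells and 0.2 µl reagent per well in 96-well plates. Include non-targeting siRNA and PLK1 siRNA, which kills when delivery works. Look for 80% knockdown at 48 hours, confirm the lipid change, and read growth by CellTiter-Glo at day five.

Residual enzyme can mask an effect, so use the remaining months for knockout pools, delivering purchased Cas9 protein with two or three synthetic guides, ideally by electroporation upstairs. Verify by sequencing and LC-MS, then repeat both dose responses promptly, three times. Slower growth with little further drug effect supports your target, while unchanged sensitivity argues strongly against it.

If knockouts won't grow, use inducible shRNA. Rescue with an active, inhibitor-resistant mutant would be the strongest follow-up.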